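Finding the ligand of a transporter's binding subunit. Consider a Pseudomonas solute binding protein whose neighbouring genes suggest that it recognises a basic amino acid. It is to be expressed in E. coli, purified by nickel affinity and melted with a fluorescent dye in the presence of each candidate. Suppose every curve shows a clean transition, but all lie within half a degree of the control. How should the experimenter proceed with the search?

Flat screens can arise both from wrong candidates and from a preparation that hides binding. A tight binder of a common metabolite can be unresponsive as purified, yet shift about 10 °C after exhaustive dialysis, although the evidence rests mainly on one arginine-binding protein. Retained host ligand is one possible cause, and an interfering contaminant is another. Excess ligand should in theory stabilise even an occupied protein, but that is no reason to skip the retest. Before accepting the negative, dialyse four consecutive times with strong agitation and screen the original candidates again.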